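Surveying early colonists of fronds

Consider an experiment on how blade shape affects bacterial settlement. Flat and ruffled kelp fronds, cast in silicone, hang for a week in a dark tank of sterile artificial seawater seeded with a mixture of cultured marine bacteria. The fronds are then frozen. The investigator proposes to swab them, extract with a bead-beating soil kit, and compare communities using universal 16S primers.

Swab the fronds and use the soil kit as proposed. On real seaweed, swabbing ruptures host cells, and bead beating can carry more chloroplast DNA into the extract, where it competes for 16S reads. Such tissue is often better washed in a detergent–enzyme buffer, with debris spun out before the bacteria are pelleted. These fronds are silicone and have met only cultured bacteria, so there are no chloroplasts to exclude. Sample equal areas with consistent pressure, process an unused swab as a blank, and compare the two shapes normally.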